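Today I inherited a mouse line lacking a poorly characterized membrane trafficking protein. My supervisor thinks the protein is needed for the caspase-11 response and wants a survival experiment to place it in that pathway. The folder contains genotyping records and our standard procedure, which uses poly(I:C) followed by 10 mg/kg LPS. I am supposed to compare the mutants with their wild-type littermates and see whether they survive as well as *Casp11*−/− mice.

What else would make my mutants survive? A trafficking defect could easily impair TLR4. Priming bypasses that receptor for caspase-11 induction, but killing at our standard dose may still depend on it. Either defect would then look identical.

So I need *Tlr4*−/− mice to set the challenge. I'll prime them alongside wild types and *Casp11*−/− mice, then test LPS in PBS near 25 mg/kg. I can't assume that lightly supported figure fits our facility. I want the minimum that consistently takes TLR4-null animals to humane endpoints while leaving caspase-11-null animals some advantage. If only a quarter or so of those recover, I'll accept it. If there is no such window, I'll drop survival as the test.

Since losing TLR4 still slows death, I'll monitor past 48 hours and cross my line onto the *Tlr4*−/− background. Double mutants outlasting their *Tlr4*−/− littermates would be the informative result, and pilot times will set my log-rank sample size. Even then, I'll need cell and biochemical assays to locate the protein's role relative to caspase-11 and gasdermin D.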